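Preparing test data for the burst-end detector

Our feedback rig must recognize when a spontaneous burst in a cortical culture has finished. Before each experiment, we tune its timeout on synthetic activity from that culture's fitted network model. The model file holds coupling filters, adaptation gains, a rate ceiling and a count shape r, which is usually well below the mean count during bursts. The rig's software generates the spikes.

1. Preserve the negative-binomial sampling. For every electrode and bin, independently draw g from Gamma(shape r, scale 1/r), then Poisson(gλ), where λ is the predicted mean. The resulting runs of zeros appear to terminate bursts.
2. Avoid plain Poisson draws with these parameters, because bursts should stay frequent but lengthen, distorting the timeout.
3. Do not compensate by refitting under Poisson, because bursting then tends to become very sparse.
4. Compare freely simulated and recorded durations before tuning, because the size of these effects is not established.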